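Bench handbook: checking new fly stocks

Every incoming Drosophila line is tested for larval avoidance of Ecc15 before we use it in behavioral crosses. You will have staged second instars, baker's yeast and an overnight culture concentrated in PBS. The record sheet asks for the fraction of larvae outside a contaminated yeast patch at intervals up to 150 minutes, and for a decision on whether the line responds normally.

1. Use LB agar plates. On plain agar or agarose, even normal larvae stay in the contaminated food, so good lines would fail.
2. Give the patch 30 minutes on the plate at room temperature before adding animals. Stationary-phase bacteria apparently need to become active again to repel larvae, and the yeast cannot bring this about by itself. Shorter waits are not established.
3. Include clean yeast on LB to confirm that larvae otherwise stay.
4. Repeat any negative from a nutrient-free plate this way, because the stimulus may never have been present.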